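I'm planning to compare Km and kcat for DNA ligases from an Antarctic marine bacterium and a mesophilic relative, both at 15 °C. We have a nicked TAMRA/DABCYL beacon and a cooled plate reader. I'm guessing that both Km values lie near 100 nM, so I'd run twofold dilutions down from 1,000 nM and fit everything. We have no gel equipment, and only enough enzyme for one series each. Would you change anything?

Spend both series on about 10–225 nM beacon. From around 300 nM, this type of assay can show delayed fluorescence and declining rates without any inhibition appearing by gel. Fitting those points would drag both constants down and could distort your comparison.

Read every 5 seconds, discard any concentration that lags, and fit v = Vmax[S]/(Km + [S]). Leave out substrate inhibition, which would need gel confirmation. If your Km guess is right, turnover will be extrapolated. Calculate kcat = Vmax/[E] and present both enzymes' values as apparent constants.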